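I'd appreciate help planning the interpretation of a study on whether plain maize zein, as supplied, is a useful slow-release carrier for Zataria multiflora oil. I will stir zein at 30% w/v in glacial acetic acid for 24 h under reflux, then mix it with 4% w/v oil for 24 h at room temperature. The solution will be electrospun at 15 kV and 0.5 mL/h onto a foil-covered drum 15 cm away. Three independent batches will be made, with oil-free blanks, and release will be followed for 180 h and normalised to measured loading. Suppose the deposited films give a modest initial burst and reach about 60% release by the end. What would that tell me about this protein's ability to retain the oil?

The question concerns zein as supplied, so the first consideration is whether that material survives processing. Electrospinning might conceivably alter it, but the current is tiny, the jet dries in a fraction of a second, and any electrochemistry is confined to a small amount of material at the electrode. Dissolving zein in acetic acid at room temperature is also fairly mild. Neither should change the bulk protein enough to matter.

Reflux is a much harsher treatment. Glacial acetic acid boils at about 118 °C, and 24 h at that temperature gives ample opportunity to acetylate hydroxyl and terminal amino groups. Moisture from the powder, together with water released by acetylation, also permits deamidation of zein's abundant glutamine and some backbone cleavage. The extent is uncertain, but appreciable modification is likely. Even one cut per chain would halve the number-average molecular weight, reducing entanglement and possibly giving beads or fused deposits instead of fibres. Changes in polarity and morphology would in turn affect swelling and oil partitioning, so release could become either faster or slower.

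The planned controls would not reveal this. All three batches and the oil-free blanks share the same heating, and normalising to measured loading corrects only for how much oil was incorporated.

A modest burst and about 60% release at 180 h would therefore show slow release from zein processed in boiling acetic acid, with roughly 40% of the loaded oil not recovered in the medium. It would not establish how well the supplied protein retains oil. To answer that, dissolve the zein at room temperature, which is normally sufficient at 30% w/v, and repeat the spinning and release measurements. If the refluxed preparation is kept for comparison, check both against the starting powder by SDS-PAGE and by infrared spectroscopy for ester bands after thorough drying, and compare the deposits by electron microscopy.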